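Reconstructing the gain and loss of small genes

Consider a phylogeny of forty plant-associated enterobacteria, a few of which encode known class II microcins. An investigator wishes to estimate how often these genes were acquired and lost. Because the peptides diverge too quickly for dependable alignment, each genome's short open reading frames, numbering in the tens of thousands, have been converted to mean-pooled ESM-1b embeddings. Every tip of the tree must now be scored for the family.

Each missed peptide can masquerade as an evolutionary loss. Cosine ranking invites this error, because in whole genomes it can fail for all queries together. Tips should instead be scored from candidates ranked by ascending Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, between unnormalized query and candidate vectors. Findings are not uniform across laboratories, so first verify that known members recover each other within five ranks against a complete genome, disregarding self-matches. Any tip scored as empty by cosine alone remains unknown until it has been searched again.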